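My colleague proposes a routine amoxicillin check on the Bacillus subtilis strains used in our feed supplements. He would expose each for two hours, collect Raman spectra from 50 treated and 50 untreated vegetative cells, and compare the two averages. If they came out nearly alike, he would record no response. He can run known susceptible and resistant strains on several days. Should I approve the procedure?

Ask him first to plot the susceptible strain's individual control-subtracted spectra, with untreated cells, on two principal components for each dose and day. In a susceptible laboratory E. coli strain, amoxicillin shifts cells oppositely and leaves others unchanged, shrinking the average. If that carries over to Bacillus, similar averages could conceal a response.

Approve averaging for a clear one-sided shift. For two tails, have him try classifying cells with a radial-kernel support vector machine, trained on untreated versus inhibited cells, and taking a majority vote. Compare both procedures on unseen days, including resistant strains, and approve the more accurate.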